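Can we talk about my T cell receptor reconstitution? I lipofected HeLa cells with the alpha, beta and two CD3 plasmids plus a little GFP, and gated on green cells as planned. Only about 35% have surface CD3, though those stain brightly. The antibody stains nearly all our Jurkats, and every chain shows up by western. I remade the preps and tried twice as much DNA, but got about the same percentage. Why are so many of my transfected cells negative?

Most likely many green cells aren't expressing all four receptor plasmids. Even with premixed DNA, uptake doesn't guarantee expression, so complete cells can be a minority, and extra DNA tends to add toxicity without helping. Surface expression needs six chains: alpha, beta, and CD3 gamma, delta, epsilon and zeta. Complete cells stain brightly and the rest stay negative, while westerns average across both.

1. Check the maps, and add any missing chain.
2. Plot CD3 against GFP. A rising positive fraction in the brightest cells supports co-expression as the limit, but gating there only enriches for complete cells.
3. Premix equimolar plasmids before adding lipid, and stain at 48 hours.
4. For a lasting fix, use one 2A-linked CD3 plasmid and one alpha/beta plasmid, each with its own fluorescent marker, and gate on double positives.

Co-expression varies with cells and protocol, so to check yours, give all four plasmids distinct reporters and set gates with controls omitting each in turn. Cells with all four should be mostly CD3 positive.

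Otherwise, switch to 293T cells or make a stable CD3 line.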